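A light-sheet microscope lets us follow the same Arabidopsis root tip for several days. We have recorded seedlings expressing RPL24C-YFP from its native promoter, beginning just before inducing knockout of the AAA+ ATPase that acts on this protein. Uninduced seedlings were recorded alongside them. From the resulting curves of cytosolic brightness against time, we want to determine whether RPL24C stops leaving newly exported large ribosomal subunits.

The camera collects light from free molecules, F, and particle-bound molecules, B. After background subtraction, cytosolic intensity is therefore I = k(F + B), where k stays constant under fixed imaging conditions. Between time points,

ΔI = k(ΔF + ΔB).

Failed release makes ΔB positive, but brightness rises only if that gain exceeds any loss of free protein. RPL24C-YFP begins roughly as bright in the cytosol as in the nucleolus, leaving plenty to lose. Its total actually declines after a block, for unknown reasons, so these curves cannot settle the question.

Now, F cannot fall by more than its starting value. If initial cytosolic intensity is nearly zero, losses can hide almost nothing. We therefore need a normally nuclear factor whose departure requires RPL24C removal. The release order in yeast points to NOG1-1.

Record YFP-NOG1-1 roots, verify their dark starting cytosol, and test whether ΔI at about three days exceeds control variation. Because plant imaging evidence is sparse and other defects could strand NOG1-1, confirm RPL24C enrichment in cytosolic 60S fractions by mass spectrometry.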